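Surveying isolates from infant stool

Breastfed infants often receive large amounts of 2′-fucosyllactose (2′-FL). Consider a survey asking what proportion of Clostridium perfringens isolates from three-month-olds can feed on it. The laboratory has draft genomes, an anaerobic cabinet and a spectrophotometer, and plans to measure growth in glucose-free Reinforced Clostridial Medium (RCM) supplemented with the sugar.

Most workers would first compare RCM cultures with and without 2′-FL and call matching curves negative. That risks undercounting users. In RCM, C. perfringens plateaus early either way and takes little of the sugar. The same strains consume it in yeast-Casitone (YC) medium, where they also make more organic acids. Nobody yet knows which difference between the broths is responsible. The essential precaution is to take every RCM negative through YC and see whether the sugar disappears.

Prepare YC as YCFA medium with the fatty acids and usual sugars omitted. Grow each isolate anaerobically for 48 h, with and without 1% 2′-FL (about 20 mM). Incubate uninoculated medium and a known user alongside.

Next, examine the supernatants. Thin-layer chromatography beside standards of 2′-FL, lactose and fucose is adequate. Score use in YC when 2′-FL declines and either growth or organic acids exceed the no-sugar control. Otherwise write "use not detected" and give the conditions, provided the known user consumed its sugar. If it did not, repeat the run. Make a note when an isolate merely splits 2′-FL and leaves both lactose and fucose, since cleavage alone is not feeding.

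A YC negative may not be final, but a GH95 fucosidase gene is insufficient reason to distrust it. Some Bifidobacterium breve strains keep that enzyme inside the cell, lack a transporter to supply it, and so cannot grow alone on 2′-FL. Inspect the genome for both a signal peptide on the enzyme and a fucosyllactose transporter with its binding protein. The C. perfringens enzyme is predicted to be secreted, although some strains carrying it remain poor users.

For this survey, report the proportion using 2′-FL in YC, and reserve additional media for negatives whose intact gene comes with predicted secretion or the transporter.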